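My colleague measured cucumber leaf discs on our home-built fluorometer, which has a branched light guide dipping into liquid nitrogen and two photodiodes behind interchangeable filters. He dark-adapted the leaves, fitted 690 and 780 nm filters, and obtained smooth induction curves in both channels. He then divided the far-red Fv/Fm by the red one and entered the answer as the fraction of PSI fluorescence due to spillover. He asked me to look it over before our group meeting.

The ratio is probably too high, chiefly because of the 780 nm filter. That wavelength looks safely remote from PSII, but leaf PSII emission behaves as a long, shallow tail, and PSI emission drops away faster. Direct PSII light thus regains importance beyond about 750 nm. Its Fv/Fm is around 0.8, against roughly 0.2 for PSI, so even a modest admixture supplies much of the rise he attributed to spillover. I recommend repeating the work as follows.

1. Give the leaves thirty minutes of weak far-red light to establish State 1, which makes the tail easier to see. Dark-adapted leaves can resemble State 2 and show less spillover, so keep the old data separate.

2. Borrow narrow filters for 730, 740, 750, 760 and 770 nm. Measure R = Fv/Fm through these and the existing pair, with a fresh, matched disc for every replicate. Record an Fm emission spectrum from matching material too.

3. Keep the filter giving the lowest R as the PSI channel. If only one can be obtained, choose 750 nm, although that alone will not permit a fit.

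4. Describe the remaining PSII share as γ(λ) = (a + bλ)/Fm(λ). Fit R(λ) = γ(λ)·R690 + [1 − γ(λ)]·RI over 730–780 nm by least squares, varying a, b and the pure PSI ratio RI. Try a slightly curved, declining tail as well, expecting γ to move by a few hundredths.

5. Confirm that the fit follows the trough, RI is below all measured ratios, and γ stays between zero and R/R690.

6. At the chosen wavelength, report S = (R/R690 − γ)/(1 − γ), together with its range for γ from 0 to 0.20.

His slide should say that γ is a model estimate, tested on few species. It presumes pure PSII light at 690 nm, a wavelength-independent Fv/Fm for each photosystem, and steady intrinsic PSI emission during induction.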